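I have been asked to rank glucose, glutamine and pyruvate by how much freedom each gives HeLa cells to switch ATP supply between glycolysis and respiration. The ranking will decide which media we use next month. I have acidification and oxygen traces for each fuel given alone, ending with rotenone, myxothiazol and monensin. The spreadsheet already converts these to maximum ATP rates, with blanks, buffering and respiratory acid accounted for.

Before ranking anything, I need the apparent glycolytic capacity, B, of the identically treated sugar-free wells. Despite those corrections, it can reach roughly a sixth of the glucose value, G, making cells without sugar look substantially flexible. I cannot take that acid as proof of glycolysis. I will report B/G, calculate G − B within each experiment, and compute total capacities and flexibility indices with and without B. Subtraction is unvalidated, since the background may differ with glucose present, so I will recommend media only on differences that survive both calculations.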